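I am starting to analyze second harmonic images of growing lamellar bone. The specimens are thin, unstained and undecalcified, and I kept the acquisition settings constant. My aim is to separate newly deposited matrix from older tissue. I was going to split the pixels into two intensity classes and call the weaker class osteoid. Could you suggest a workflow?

Let mineral content decide the classes. Acquire a backscatter or elemental map from each section you imaged, since even a consecutive section can misplace a narrow seam. Match the images on osteocyte lacunae. Mineralized tissue is bone, and the bordering band that emits with little or no mineral is provisionally deep osteoid.

Expect that band in your stronger class. It has far fewer fibrils than mature bone, but its molecules seem already aligned, and mineral may reduce bone's signal. Because this rests on little evidence, use your overlays to verify which region is brighter.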